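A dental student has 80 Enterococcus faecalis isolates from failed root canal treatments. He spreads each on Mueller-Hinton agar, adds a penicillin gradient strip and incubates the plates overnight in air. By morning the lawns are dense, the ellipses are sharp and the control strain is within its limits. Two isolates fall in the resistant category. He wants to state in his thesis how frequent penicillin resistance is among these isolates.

Question 1. Which detail would a clinical microbiologist pick out first?

The organism grew to a full lawn overnight in air. Root canals often yield fastidious anaerobes, but E. faecalis is a hardy, fast-growing species and was tested aerobically.

Question 2. Must the 78 susceptible isolates be retested before he trusts the count?

Nothing here calls for that. Such retesting matters when penicillin strips are used on fastidious anaerobes or anaerobically grown Capnocytophaga. In those organisms, strips tend to understate the minimum inhibitory concentration and can hide much of the resistance, so apparently susceptible isolates should be checked by agar dilution. His isolates belong to neither group, and using the same drug and type of strip is no reason to assume the same bias. Ordinary quality control applies, and his control passed.

Question 3. What should the thesis say?

He should divide resistant isolates by isolates tested and report 2.5% resistance by gradient strip, with a 95% Wilson interval of about 0.7% to 8.7%. After naming the breakpoint, he can describe resistance as infrequent in this collection.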